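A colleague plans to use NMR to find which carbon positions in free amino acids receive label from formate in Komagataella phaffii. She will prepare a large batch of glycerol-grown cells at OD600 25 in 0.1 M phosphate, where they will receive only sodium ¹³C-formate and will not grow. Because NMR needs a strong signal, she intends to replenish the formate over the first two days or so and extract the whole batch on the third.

The main revision is to move the extraction forward to 24 hours. In this type of culture, enrichment of free metabolites goes up and comes back down despite replenishment. That happens in the cells, so it affects NMR as much as any other detector. Her two extra days would cost enrichment and make assimilation look smaller than it is. The mechanism remains unsettled, but the advantage of the earlier harvest does not depend on it.

She should also avoid treating good methionine resonances as evidence that a late extract is sound. Methionine preserves its ¹³C while other pools fade. Serine, glycine and aspartate are the compounds by which to assess any later extraction.

A practicable feed, although never tested against rival schedules, is 30 mM at the outset, corrected back to 30 mM after assays at 7, 17 and 22 hours. A matching unlabelled batch will supply the natural-abundance spectrum.

If sensitivity is still a concern, she can pool more extract or acquire more scans. I recommend proceeding with a one-day incubation.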